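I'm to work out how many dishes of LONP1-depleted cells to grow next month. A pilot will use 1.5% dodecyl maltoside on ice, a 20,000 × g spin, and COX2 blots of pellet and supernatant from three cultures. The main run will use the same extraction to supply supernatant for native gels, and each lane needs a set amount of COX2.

I'll be measuring a pellet, which pools everything that sinks, whatever the reason. Naming such a pool after one ingredient exaggerates that ingredient. In these cells, much of the pelleting COX2 can be released by sonication before the spin, probably because it sits in loose aggregates or incompletely extracted membranes. Calling it all resistant aggregate would be wrong.

But that error requires a claim about why the protein sinks, and my dish count depends only on how much stays up. Either kind of pelleted COX2 is equally lost to the gels, which need gentle extraction anyway.

I'll run the pilot as written. I'll divide the COX2 needed by the supernatant yield per dish, round up to cover variation between cultures, and record the yield as extractability under these conditions.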